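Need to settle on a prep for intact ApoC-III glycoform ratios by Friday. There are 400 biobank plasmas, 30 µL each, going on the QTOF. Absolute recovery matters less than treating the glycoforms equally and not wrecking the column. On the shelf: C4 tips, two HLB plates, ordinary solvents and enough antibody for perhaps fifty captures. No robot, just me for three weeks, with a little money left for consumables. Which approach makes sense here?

I'd use the C4 tips, buying enough for one per sample plus QCs. Retention depends mainly on the protein backbone, so glycoform bias should be small. Your HLB plates won't cover 400 samples.

Dilute 5 µL plasma tenfold to a final 0.5% TFA, bind to conditioned tips, wash with 0.1% TFA and elute in 10 µL of 60% acetonitrile with 0.1% formic acid. Dilute fourfold, and use a guard column and strong wash for residual albumin and lipids. Keep extracts cold, since warm acid strips sialic acid.

Before Friday, compare ratios against immunocapture on eight spare plasmas. If they disagree or signal is poor, test HLB and buy more plates if it passes. Then run 40 randomised samples daily, with a pooled QC every ten.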